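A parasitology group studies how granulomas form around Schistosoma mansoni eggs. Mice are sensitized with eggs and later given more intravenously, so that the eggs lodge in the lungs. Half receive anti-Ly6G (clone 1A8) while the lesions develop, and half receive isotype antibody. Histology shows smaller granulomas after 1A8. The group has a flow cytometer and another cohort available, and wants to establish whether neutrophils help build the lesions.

Question 1. Why would proof of neutrophil depletion be insufficient?

Answer. Egg granulomas are type 2 lesions packed with eosinophils. In inflamed mouse lungs, these cells can express Ly6G and be lost during 1A8 treatment, which might shrink a granuloma without any neutrophil involvement. The evidence comes from few models, so the group must check its own. It should measure eosinophil Ly6G in egg-challenged lungs never exposed to 1A8, setting the threshold with a fluorescence-minus-one control. Unchallenged mice are not a dependable substitute.

Question 2. How should the group find out what was lost?

Answer. It should digest the lungs and identify eosinophils by high side scatter, CD11b, Siglec-F and low CD11c. Neutrophils can be found among CD11b-positive, Siglec-F-negative cells with intermediate Ly6C, and cytospins should verify both assignments. Neither definition may use Ly6G, because the treatment covers that epitope and excluding positive cells hides the eosinophils most likely to disappear. Absolute numbers of eosinophils, neutrophils and CD4 T cells then go into this formula:

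Percent loss = 100 × (1 − treated count / isotype count).

If eosinophils are maintained, the smaller lesions support a role for neutrophils. If they are reduced, counts alone cannot separate direct removal from weaker recruitment in the absence of neutrophils.

Question 3. What experiment follows a drop in eosinophils, and how is it read?

Answer. The essential comparison is an eosinophil-directed antibody, such as anti-CCR3, against its own isotype. It must spare neutrophils and equal or exceed the eosinophil loss caused by 1A8. If only 1A8 shrinks granulomas, neutrophils are implicated. If both do, missing eosinophils might explain everything, so 1A8 should be tested in mice that already lack them. If neither does on repetition, neither population seems necessary at that degree of depletion, and attention should turn to CD4 T cells and IL-13. Until then, the finding is that anti-Ly6G treatment reduced granuloma size, possibly through neutrophils, eosinophils or both.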